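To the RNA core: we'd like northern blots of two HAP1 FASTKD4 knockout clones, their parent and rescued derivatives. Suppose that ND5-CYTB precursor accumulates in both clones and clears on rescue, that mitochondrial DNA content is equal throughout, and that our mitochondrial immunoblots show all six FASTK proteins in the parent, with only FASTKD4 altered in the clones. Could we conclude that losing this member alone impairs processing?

An unrelated clonal mutation is the obvious objection, and your rescue would answer it.

The word "alone" makes a claim about the genes you haven't edited. It fails when a relative is already silent or shifts after editing, because more than one member is then affected. Some HAP1 stocks lack FASTKD2, so a nominal single knockout can be short of two proteins. Laboratories disagree on this, which is why the evidence must come from your own cells.

Your immunoblots would be that evidence, with the full family present beforehand and five members unchanged afterwards. On those results, the ordinary reading holds: losing FASTKD4 alone impairs ND5-CYTB processing in these cells. Send the RNA as planned.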